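Comparing drug responses among variants of the enzyme AMPK requires preparations that are otherwise alike. I read that replacing one cysteine also prevents bacterially made enzyme from phosphorylating a site that steadies its drug pocket, possibly through lost cysteine oxidation. A functional variant then looks unresponsive.

My other reading concerned YAP, a gene regulator. Its S94A mutant is meant to test dependence on the partner TEAD, but also holds SRF less well, so mammary responses get assigned to TEAD mistakenly. Each edit carries an extra loss that distorts the interpretation.

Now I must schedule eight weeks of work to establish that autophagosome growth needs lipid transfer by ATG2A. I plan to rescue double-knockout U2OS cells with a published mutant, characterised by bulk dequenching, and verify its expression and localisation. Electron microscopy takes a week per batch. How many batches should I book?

My counterpart to the missing phosphate or weakened SRF contact would be faulty membrane tethering. Every batch would share it, so replication would only make me surer of an inflated role for transfer.

Published ATG2A transfer mutants can have that fault, though the evidence is sparse. Expression and localisation won't exclude it, nor will bulk dequenching, which falls when tethering weakens. I'll give the first weeks to purified mutant and wild type, measuring liposome capture on membrane-bearing beads over a dilution series, with a no-protein control. If capture is intact, I'll book batches according to variability. Otherwise, I'll change mutant or leave the required activity unassigned.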